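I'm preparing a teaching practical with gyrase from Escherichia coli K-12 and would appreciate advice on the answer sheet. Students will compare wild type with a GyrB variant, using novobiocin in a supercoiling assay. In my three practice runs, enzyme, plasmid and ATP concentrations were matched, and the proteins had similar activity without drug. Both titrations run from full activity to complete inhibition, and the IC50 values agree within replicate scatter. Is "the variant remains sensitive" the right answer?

Yes, that answer fits your data. Matching half-maximal concentrations can mislead when the drug is a poison, such as a fluoroquinolone. Those drugs work by stabilising cleavage complexes, and a variant can trap far fewer of them without any rise in IC50, so the cleavage plateaus must be compared too.

Your drug is novobiocin. It competes with ATP at GyrB and acts as a catalytic inhibitor, so loss of supercoiling is the relevant effect and you have measured it directly. There is no drug-induced cleavage plateau to compare.

Have the students proceed in the usual way. They should quantify supercoiled product relative to each enzyme's drug-free control, fit an inhibition curve for each run, and calculate IC50(variant)/IC50(wild type) with its uncertainty. Keep ATP the same in all tubes, because its concentration affects the apparent potency of a competitive inhibitor.

A ratio near one, together with the complete inhibition you see, supports the answer "The purified variant remains sensitive to novobiocin under these conditions." You do not need to add a cleavage assay.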